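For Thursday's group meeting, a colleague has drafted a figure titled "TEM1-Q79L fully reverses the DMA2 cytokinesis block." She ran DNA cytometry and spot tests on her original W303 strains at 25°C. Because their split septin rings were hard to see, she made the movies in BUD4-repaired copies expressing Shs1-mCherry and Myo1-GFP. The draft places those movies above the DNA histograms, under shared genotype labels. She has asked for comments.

The title credits the filmed cells with a division that was measured in different strains. TEM1-Q79L supports septin clearance and growth regardless of BUD4 repair, but expect the 1C peak to return only in the truncated originals.

Please complete both sets, with matching tags: control, DMA2 alone, TEM1-Q79L alone and both together. Run cytometry and spots on all eight, and add movies of the truncated defective and suppressed strains. Check that each background shows the defect. Then tabulate clearance, constriction, division and growth by allele, and retitle the figure accordingly.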